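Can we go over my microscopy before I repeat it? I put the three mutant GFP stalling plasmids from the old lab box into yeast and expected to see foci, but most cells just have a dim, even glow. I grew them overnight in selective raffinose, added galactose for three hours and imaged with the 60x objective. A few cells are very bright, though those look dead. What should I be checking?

Check the host strain first. If it has functional Ltn1, a dim, even glow is the expected result, because stalled chains are ubiquitylated and destroyed. Foci generally need an ltn1Δ background with Rqc2 intact. Your raffinose and galactose routine is reasonable, and the bright cells are probably just dead and autofluorescent, so exclude them with propidium iodide.

If the strain is already ltn1Δ, consider these in order:

- The plasmids may not be what you need. Sequence all three to confirm the promoter, stall segment and GFP mutations. Heavily substituted GFPs, particularly lysine-free ones, can fold and fluoresce poorly, so switch to ordinary GFP if that is what you find.
- Induction may be too weak or short. Dilute the overnight culture into fresh raffinose, grow to an OD600 of about 0.4, add 2% galactose and image at three hours, six hours and overnight, diluting to maintain log phase. Confirm that the strain grows on galactose.
- You may be missing small foci. A 60x oil objective is adequate, but take z-stacks at about 0.3 µm spacing in synthetic medium, and set the exposure on live cells.

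For the repeat, put the plasmids into wild type and ltn1Δ side by side, with empty vector and no-stall GFP controls. Add ltn1Δ rqc2Δ if you can, since foci driven by CAT tails should disappear there.

Save about five OD units of each culture for an anti-GFP blot, which is the quickest way to separate the causes. A band that strengthens and smears upward in ltn1Δ means that degradation was the problem. Plenty of protein with little fluorescence points to the GFP variant, while nothing in either strain points to the plasmid or induction. Keep the stacking gel on for transfer, as aggregates can lodge there.

If you get tailing but still no foci, request a published reporter known to form inclusions and test for SDS-resistant material, because aggregates can be too small to see.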